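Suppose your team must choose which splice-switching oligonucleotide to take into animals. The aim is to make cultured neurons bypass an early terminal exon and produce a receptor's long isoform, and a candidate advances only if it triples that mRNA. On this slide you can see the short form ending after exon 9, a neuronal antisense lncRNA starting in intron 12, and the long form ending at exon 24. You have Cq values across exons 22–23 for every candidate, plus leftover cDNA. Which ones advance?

You cannot choose yet. That antisense promoter might also launch a sense RNA that splices its own first exon onto exons 13–24. This happens at Trdn in mouse heart, though you would need stranded reads or 5′ RACE to establish it here. Your primers would count both RNAs. If the extra one supplied most of the baseline, a true tripling would register as less than a doubling, and you would discard a good candidate. So rerun the cDNA from exon 12, upstream of the promoter, into exon 13, and apply your threshold to those fold changes.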